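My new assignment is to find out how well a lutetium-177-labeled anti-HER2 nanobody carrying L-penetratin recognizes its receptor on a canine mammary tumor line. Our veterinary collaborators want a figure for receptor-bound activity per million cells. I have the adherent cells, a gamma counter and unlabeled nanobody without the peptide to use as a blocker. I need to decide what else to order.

Blocked wells on the tumor line won't be enough, because competition does not identify a binding site. I know that an L-penetratin anti-EGFR nanobody, at picomolar levels on 37 °C monolayers, loses some of its binding to micromolar plain nanobody even on nominally receptor-negative HEK293 cells. Dog cells and a HER2 tracer might behave differently, but I won't count on it. Any off-target activity my blocker displaces would be scored as HER2, so total minus blocked is no guaranteed minimum.

I'll run the tumor line beside verified HER2-free cells, ideally its own knockout, each with and without blocker in matched replicate wells. Then I'll calculate the fall in activity per million cells for each.

Should the knockout's fall exceed replicate scatter, part of the blockable activity is HER2-independent, and I'll first try taking that fall away from the tumor line's. The collaborators will get both the uncorrected value and this estimate, with a note that the correction is unvalidated and treats displaceable background as equal. The knockout goes on my order list.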